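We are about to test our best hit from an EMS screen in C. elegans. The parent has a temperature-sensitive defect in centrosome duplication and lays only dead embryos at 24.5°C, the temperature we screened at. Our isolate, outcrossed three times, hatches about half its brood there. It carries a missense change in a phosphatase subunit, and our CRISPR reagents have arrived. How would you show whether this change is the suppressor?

The standard move is to edit the parent and count larvae at 24.5°C, but that can make a real suppressor look inactive. Even after three outcrosses, your isolate may rely on additional variants to lift embryos over the survival threshold.

Make independent parental edits, along with a reversion in the isolate and an edit in wild type. Most importantly, find where the parent starts hatching by trying 24, 23.5°C and further half degrees as needed. No fixed offset is established. Settle on that range, including 24.5°C, before scoring, and report all of it. Run every strain, including parent and isolate, at each step, with identical shift timing and a probe among the plates.

Compare each mother's hatched fraction within temperatures. Should the edit itself reduce viability, use the product of the two single-mutant viabilities as your baseline.

Rescue seen only on cooler plates demonstrates partial suppression, while a stronger isolate suggests helpers. Losing rescue on reversion shows necessity. Check centrosome duplication directly if you can, and drop the hit only if reversion has no effect and the edit fails even where parental larvae first appear.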